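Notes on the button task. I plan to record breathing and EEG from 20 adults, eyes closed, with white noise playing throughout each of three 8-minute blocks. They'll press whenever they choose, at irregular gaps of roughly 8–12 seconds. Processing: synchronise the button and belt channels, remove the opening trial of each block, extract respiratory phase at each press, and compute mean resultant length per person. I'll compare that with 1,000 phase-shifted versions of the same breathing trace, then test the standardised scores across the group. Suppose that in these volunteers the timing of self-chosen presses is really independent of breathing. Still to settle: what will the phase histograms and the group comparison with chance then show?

We start with about 48 presses per block, or roughly 140 per person. Could dropping the opening trials bias them? We lose only three, chosen by order without reference to phase. Under independence that cannot create coupling, and even three perfectly aligned presses could move the resultant length by only about 0.02. The surrogates use the same retained presses, so we can dismiss this.

Next we ask whether independence means flat histograms. Expiration usually lasts longer than inspiration, and the extracted phase can linger there, so random presses may collect in those bins. Resultant length is also positive by chance, roughly 0.075 for 140 uniformly distributed phases. But shifting the same breathing trace preserves its time at each phase and the number of presses, so both effects appear in our baseline too.

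Could pressing every ten seconds or so accidentally match the breathing rhythm? That would need two very steady rhythms, whereas our gaps vary by about a whole breath. Shifting the intact trace in time preserves both rhythms anyway.

So we expect noisy histograms that follow each person's time spent at each phase, possibly leaning towards expiration, with the surrogates leaning the same way. Observed resultant lengths should sit within their surrogate distributions, with perhaps one person in twenty passing the 5% threshold by chance. The standardised scores should average near zero, with a standard error of about 0.22, and the group test should show no coupling, apart from its usual 5% false-positive rate. We can run the analysis as planned.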